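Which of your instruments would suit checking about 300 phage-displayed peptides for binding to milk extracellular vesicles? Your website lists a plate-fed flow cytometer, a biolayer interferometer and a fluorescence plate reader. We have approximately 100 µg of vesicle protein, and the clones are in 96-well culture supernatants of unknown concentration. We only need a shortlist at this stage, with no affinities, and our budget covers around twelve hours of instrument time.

The plate-fed flow cytometer is the best fit, with your vesicles immobilised on beads. It uses little material, and four plates should take roughly four to six hours, leaving time for a pilot and retests. Interferometry is poorly suited to such large particles at unknown concentrations.

Start by adsorbing 25 µg of vesicles overnight onto about two million 4 µm aldehyde/sulfate latex beads, then quench with glycine and block with BSA. Confirm coating with an anti-CD9 that recognises your milk's species. Incubate about 5,000 beads per well with cleared supernatant diluted 1:2 for an hour, wash, stain with fluorescent anti-M13 and wash again. Leave out Tween, which can disrupt vesicles, and avoid milk blockers.

In the pilot, also try adding anti-M13 (anti-pVIII, 1 µg/mL) without the first wash. Free phage probably absorb excess antibody, which can make background less titre-dependent. The benefit is uncertain with vesicles, so choose whichever gives flatter background across insertless phage dilutions, ideally checking that a known binder stays detectable.

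Put insertless phage on every plate and rank clones by median fluorescence relative to it. Unknown titres will blur the ranking, so take the top 30 or so and retest at matched titres against vesicle, BSA-only and casein-coated beads. Casein commonly contaminates milk vesicles and can produce convincing false hits.

If bead washing is impractical, a phage ELISA on the plate reader is a cheaper alternative, but even 0.2 µg per well would consume most of your sample in one pass.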